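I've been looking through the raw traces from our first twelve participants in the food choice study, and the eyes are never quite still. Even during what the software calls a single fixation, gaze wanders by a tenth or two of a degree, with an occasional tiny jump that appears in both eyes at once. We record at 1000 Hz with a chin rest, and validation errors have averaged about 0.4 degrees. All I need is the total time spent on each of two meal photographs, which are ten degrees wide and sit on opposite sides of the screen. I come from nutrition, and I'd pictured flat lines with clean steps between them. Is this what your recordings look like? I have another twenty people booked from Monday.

Yes, that's what normal recordings look like. The slow wander is ocular drift plus a little tracker noise, and the tiny jumps in both eyes are microsaccades. Both are far too small to affect time spent on a ten-degree photograph, and 0.4 degrees is good validation accuracy.

Draw a region around each photograph with a margin of about one degree, keeping the two separate, and sum the fixation durations within each. The software's default fixation settings will do. If you haven't already, counterbalance which side each meal appears on, since people tend to look left first.

Keep your first twelve participants and carry on with the same setup on Monday.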